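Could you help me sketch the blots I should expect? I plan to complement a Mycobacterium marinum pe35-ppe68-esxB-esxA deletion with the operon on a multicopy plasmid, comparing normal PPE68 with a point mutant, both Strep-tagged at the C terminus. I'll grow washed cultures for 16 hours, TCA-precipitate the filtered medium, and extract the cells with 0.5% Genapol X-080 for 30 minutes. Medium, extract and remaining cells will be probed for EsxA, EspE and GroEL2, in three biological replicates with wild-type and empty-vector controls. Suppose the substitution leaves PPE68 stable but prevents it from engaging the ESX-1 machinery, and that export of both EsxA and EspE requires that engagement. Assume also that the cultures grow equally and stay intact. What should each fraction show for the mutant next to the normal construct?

The handling step most likely to move a band is growth in detergent. If your medium contains Tween 80, it can shed surface EspE before the Genapol reaches it. That would shift some signal from extract to medium for the normal construct, but couldn't make the mutant appear to export. Genapol itself could release cytoplasmic protein, although 0.5% for 30 minutes is mild for a mycobacterial envelope, and GroEL2 would reveal substantial leakage. The Strep tag would have to nearly abolish PPE68 function to erase the contrast, which is unlikely this far from the N-terminal PPE domain and would show against wild type.

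For the normal construct, sketch strong EsxA in the medium, perhaps with a little in the extract, and EspE mainly in the extract, with a variable amount in the medium, broadly like wild type. For the mutant, draw both bands as absent or very faint in medium and extract. The remaining cells should contain both proteins with either construct, though the mutant's bands needn't be stronger, since retained substrates can be degraded or downregulated. GroEL2 should be equal in the cells and essentially absent elsewhere. The mutant will therefore resemble the empty vector in the exported fractions, but differ by having cellular EsxA.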